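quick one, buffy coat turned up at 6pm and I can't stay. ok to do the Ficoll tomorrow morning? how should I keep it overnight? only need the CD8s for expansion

Yes, tomorrow morning is fine. Buffy coats are routinely processed the next day, and the CD8s should expand well, although you may lose a little yield.

Leave it in the sealed bag at room temperature, ideally 18 to 22°C, lying flat in a secondary container away from radiators and sunlight. A slow rocker is nice but not essential. Avoid the fridge, which encourages clumping and worsens the separation, and don't put it in the incubator. There's no need to add anything tonight. Just check the collection time, since within about 24 hours of the draw is ideal, though somewhat longer is usually workable for expansion.

In the morning, dilute it two- to threefold in calcium- and magnesium-free PBS with 2 mM EDTA, and layer 30 to 35 mL over 15 mL of Ficoll. Spin at 400 g for 30 to 35 minutes at room temperature with the brake off. Wash the interface cells once at 300 g, then once or twice at 200 g for 10 minutes to remove platelets.

Expect a few more granulocytes and red cells at the interface than usual. Granulocytes can suppress T cell proliferation, so do your magnetic CD8 isolation before stimulating. If the pellet is very red, add a short ACK lysis, and if it clumps, use DNase I at 0.1 mg/mL for 15 minutes in EDTA-free medium, then strain. Freeze any spare PBMCs as a backup.

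Before you go, leave the Ficoll and PBS out, protected from light, so they're at room temperature when you arrive.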